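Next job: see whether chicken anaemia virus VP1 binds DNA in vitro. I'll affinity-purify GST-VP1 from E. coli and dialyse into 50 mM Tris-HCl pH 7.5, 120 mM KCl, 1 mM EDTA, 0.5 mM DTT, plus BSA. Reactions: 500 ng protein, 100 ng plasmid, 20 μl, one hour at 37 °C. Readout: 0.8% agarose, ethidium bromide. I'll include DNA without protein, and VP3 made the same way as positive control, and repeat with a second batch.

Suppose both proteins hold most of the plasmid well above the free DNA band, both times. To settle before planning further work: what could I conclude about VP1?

Let's start with what else could hold the plasmid back. Both proteins share a GST tag and a purification, and our only negative lane has no protein, so we should consider the tag and E. coli contaminants. GST, though, has no appreciable DNA affinity at this salt concentration, and neither does BSA.

For contaminants, we can count molecules. At roughly 80 kDa, 500 ng of fusion is about 6 pmol, against 0.03 pmol of a 5 kb plasmid, or some 200 proteins per plasmid. A DNA-binding contaminant at 1% by mass would supply only a handful, unlikely to move most of the DNA far. It would need to be abundant enough to see on a protein gel.

Could we be seeing nicked plasmid, which also runs slowly? With EDTA and no added magnesium, common nucleases should be largely inactive, so wholesale nicking is unlikely.

We could therefore reasonably conclude that recombinant VP1 binds DNA in vitro, as its arginine-rich N-terminus would suggest, and plan on that basis. A GST-only lane would formally confirm the attribution, and we'd expect no shift there. We would not yet know the affinity, any sequence preference, or whether VP1 binds the single-stranded viral genome.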